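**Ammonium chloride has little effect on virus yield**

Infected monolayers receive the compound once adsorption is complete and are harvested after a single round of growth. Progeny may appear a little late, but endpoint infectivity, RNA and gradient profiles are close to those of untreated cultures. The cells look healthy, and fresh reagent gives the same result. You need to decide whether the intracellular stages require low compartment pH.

**Possible cause:** There may be no requirement, or your schedule may conceal one. Early, sustained exposure can leave yield intact even though the same concentration strongly inhibits when introduced during rapid growth. Repeats and additional assays on the original schedule cannot distinguish these cases.

**Action:** Change when the compound first reaches the cells. Steps 1 and 2 matter most.

1. Run a synchronized growth curve in your system and mark where RNA and titer increase exponentially.
2. Treat separate cultures beginning after adsorption, just before the increase, midway through, at its close and on the plateau. Hold the dose constant. Use short intervals, as sensitivity may be gone a sixth of a cycle later.
3. Change control medium at the same moments, collect a sample at each addition, and harvest all cultures together.
4. Calculate log10(treated/control) for titer and RNA. Compare final amounts with the addition samples to tell arrested production from loss of existing material.
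5. Investigate any delay by binding virus in the cold, warming briefly with compound and washing it away. Slow entry can produce a lag that later closes.
6. Measure vesicle pH under sustained and fresh treatment at the same point in the rise. Reacidification confined to sustained treatment suggests compensation. Repeat the series with bafilomycin.
7. At any sensitive time, examine empty and full capsids, maturation cleavage and double-stranded RNA staining. Include a protein synthesis measurement and a replication inhibitor control, because poor translation also erases labeled capsid peaks and failed assembly may lower RNA.

**Reporting:** Describe stronger inhibition after later addition as a drug-sensitive window until the controls tie it to pH. Reserve "dispensable" for no effect at any start time with neutralization verified.

**Limits:** This behavior is sparsely documented and its mechanism is unsettled, so let your own series decide. The concern applies to negative results, and a defect seen under continuous treatment remains informative.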